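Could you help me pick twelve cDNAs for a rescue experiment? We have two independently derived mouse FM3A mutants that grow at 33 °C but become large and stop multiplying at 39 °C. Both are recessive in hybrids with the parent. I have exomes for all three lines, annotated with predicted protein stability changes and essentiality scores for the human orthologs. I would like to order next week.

Start from the complete variant calls, because sorting on those two annotations could bury the answer. Your cells may carry a protein that heat inactivates, but they may also lack a protein needed only at 39 °C. A missense stability filter drops the truncations behind that second mechanism, and essentiality measured at 37 °C pushes the same genes down again.

1. Grow the parent and mutants for about a day at each temperature. Stain DNA, tubulin and actin to learn which stage fails. Large cells could reflect either interphase arrest or failed division.
2. Keep homozygous or hemizygous variants absent from the parent. Include nonsense, frameshift and canonical splice variants at any position, plus missense changes and in-frame indels.
3. Rank genes by their role in the failing process or its neighbors. Give this less weight if the staining shows nothing distinctive.
4. Promote any gene altered in both mutants, even if the lines look somewhat different. Keep genes with paralogs, since relatives may not substitute. Normal abundance, localization or routine assay activity does not clear a missense allele.
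5. Make two groups. One holds conserved missense changes in essential genes. The other holds truncations and damaging missense changes, with essentiality ignored. Take good phenotype matches from both, then split the rest of your twelve places between them.
6. Require wild-type cDNA to restore growth and morphology at 39 °C, and check that mutant cDNA does not.
7. Blot cells grown at 33 °C to see whether the protein is already missing before heating.
8. Knock out the gene in the parent, recover clones at 33 °C, and compare them at 33, 37 and 39 °C. A heat-sensitive knockout rescued by re-expression shows that the requirement depends on temperature.

Evidence for such nulls is narrow, and the threshold may vary with cell type. Many classical mutants do have heat-labile proteins, so fund both groups and let step 8 test the mechanism.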